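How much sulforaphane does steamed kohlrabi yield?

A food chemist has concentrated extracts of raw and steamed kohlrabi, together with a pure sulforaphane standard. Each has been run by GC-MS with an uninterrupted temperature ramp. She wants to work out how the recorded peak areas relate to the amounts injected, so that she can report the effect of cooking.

Hold the column at 150 °C until sulforaphane emerges. To see why, assume first-order decay: each zone passes a fraction exp(−kt), where t is residence time and k rises with temperature.

In a 225 °C inlet split 20:1, or a 290 °C transfer line, t is tiny and nearly everything survives. In the column, t is minutes, so k must be kept small.

The faster-moving product, 3-butenyl isothiocyanate, forms en route and therefore smears into a hump preceding sulforaphane, outside its own normal peak. Actual rates are uncertain, so confirm that the standard shows no such hump at m/z 113.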